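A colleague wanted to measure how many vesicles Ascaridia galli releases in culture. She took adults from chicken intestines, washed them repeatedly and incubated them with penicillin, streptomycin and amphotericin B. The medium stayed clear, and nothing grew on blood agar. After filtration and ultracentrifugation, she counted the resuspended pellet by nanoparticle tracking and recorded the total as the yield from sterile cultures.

The sterility claim is unsupported. Gut worms can carry mycoplasma that survives this treatment, goes unseen on routine agar and pellets with vesicles, adding to the count. She should record its status as unknown and test saved medium by PCR.

Next time, she should include ciprofloxacin in all washes and culture medium, assay each day's harvest for mycoplasma, and pool only those negative by both assay and plating. The doses, 10 µg/mL for washing and 5 µg/mL for culture, come from Ascaris alone, so she should first compare contamination, motility and vesicle activity with and without the drug.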